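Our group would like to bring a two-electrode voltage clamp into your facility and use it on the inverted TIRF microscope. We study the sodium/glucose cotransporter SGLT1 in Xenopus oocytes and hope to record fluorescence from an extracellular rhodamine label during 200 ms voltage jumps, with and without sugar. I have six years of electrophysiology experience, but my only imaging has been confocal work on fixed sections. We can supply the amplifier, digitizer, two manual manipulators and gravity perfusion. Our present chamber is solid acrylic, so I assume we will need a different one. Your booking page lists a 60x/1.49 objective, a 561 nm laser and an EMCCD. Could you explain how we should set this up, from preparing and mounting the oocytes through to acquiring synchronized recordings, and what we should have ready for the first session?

I'd start with intact oocytes in widefield illumination, then try TIRF once you have a signal. TIRF reaches only 100 to 200 nm, so it requires removing the vitelline envelope, and sugar reaches membrane pressed against glass slowly. Widefield may therefore remain better for your sugar comparisons.

You will need a shallow chamber with a replaceable No. 1.5 coverslip bottom. Visit beforehand to check stage fit, manipulator mounting and laser interlocks with the condenser tilted back. Bring a spill guard, suction line, BNC cables, agar bridges, fine forceps and 0.5 to 1 MΩ electrodes.

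Peeled membrane seals to bare glass and charges slowly, even when the electrodes report a fast clamp, so TIRF needs a thin, conductive polymer cushion. Coat thoroughly cleaned coverslips with polyethylenimine (molecular weight 750,000, about 8.6 mg/mL in saline) for 30 minutes, rinse extensively and keep them wet. This may not give submillisecond clamping, so use the voltage dye di-8-ANEPPS on spare oocytes (with blue excitation) to check that the underside charges several times faster than your fastest transition.

Inject about 50 ng of cRNA four to six days ahead and select cells with large presteady-state currents. Use your established labelling protocol, or try 100 µM tetramethylrhodamine maleimide for 20 minutes, then wash well. Mount the dark pole down to reduce autofluorescence. For TIRF, shrink the oocyte for five to ten minutes in saline plus 200 mM sucrose, peel it, and let it settle on the coated glass in normal saline for ten minutes before impaling. Keep peeled cells submerged, because they burst at an air interface.

Have your digitizer trigger the camera, and record the camera's exposure output alongside current and voltage to align every frame. Crop and bin to reach about 500 frames per second, using low laser power. For submillisecond components, use a photodiode on a spare port. Test timing and grounding with your model cell first.

Hold at -50 mV and apply your 200 ms steps from -150 to +50 mV, averaging 10 to 20 sweeps and interleaving sweeps without steps to correct bleaching. Record in sodium buffer, 10 mM alpha-methylglucoside, washout and finally 200 µM phlorizin. Sugar-evoked current doesn't prove that sugar has reached the imaged membrane, so wait for the fluorescence response to stabilize.

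For the first session, book half a day and bring those solutions, about 20 expressing oocytes and several labelled uninjected controls.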